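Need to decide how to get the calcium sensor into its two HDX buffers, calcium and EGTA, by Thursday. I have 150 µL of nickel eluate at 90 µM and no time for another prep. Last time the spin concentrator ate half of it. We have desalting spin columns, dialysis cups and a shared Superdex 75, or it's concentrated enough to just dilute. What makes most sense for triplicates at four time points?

I'd use a desalting spin column and then dilute, provided the eluate is clean on a gel and isn't aggregated. You have 13.5 nmol, and 24 labeling reactions at about 50 pmol each need only 1.2 nmol, leaving plenty for column losses, mapping, controls and repeats.

Equilibrate a 0.5 mL column in buffer without calcium or EGTA, load about 70 µL and measure the recovered concentration. For each state, make 180 µL at 10 µM. A reasonable buffer is 20 mM HEPES, 150 mM NaCl, pH 7.5, with either 2 mM calcium chloride or 2 mM EGTA. Equilibrate for 30 minutes, spin hard for 10 minutes, then label 5 µL with 45 µL of the matching deuterated buffer, including its calcium or EGTA. That gives you about 35 reactions per state and leaves 80 µL of eluate untouched.

Do check the pH after adding EGTA, since it's acidic and releases protons on binding calcium. A mismatch of 0.1 units changes intrinsic exchange rates by about 25%.

If you eluted in 250 mM imidazole, dilution alone would leave about 28 mM in the stocks and 3 mM during labeling. Equal carryover need not cancel, because imidazole can alter exchange in one state and not the other. Your sensor may be unaffected, but desalting is quicker than finding out. It also removes any phosphate, which can precipitate calcium.

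If recovery is poor, just dilute 20 µL of eluate to 180 µL per state, and use what you recovered to check both states with and without imidazole. I'd use the Superdex only for aggregates or substantial contaminants, since the peak may come off too dilute. Dialysis takes longer and offers little here.

Before Thursday, try a few microliters in each buffer, check for loss after spinning, and run one undeuterated injection to confirm the signal.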